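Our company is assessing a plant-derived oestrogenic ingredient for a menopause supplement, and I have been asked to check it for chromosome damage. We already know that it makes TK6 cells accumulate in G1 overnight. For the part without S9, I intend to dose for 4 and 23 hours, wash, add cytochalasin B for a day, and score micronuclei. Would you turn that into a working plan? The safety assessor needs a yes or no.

Add a set of cultures that stays in the ingredient for 48 hours, and withhold any "no" until you have scored it. G1 accumulation is also seen with oestradiol, whose micronuclei can be missed after a day's dosing despite substantial toxicity. Delayed cells may need longer to reach mitosis in contact with the chemical, and a day in clean medium gives them no further contact.

Seed at 100,000 cells/mL the day before dosing. Wash the three sets at 4, 23 and 48 hours, add 4.5 µg/mL cytochalasin B only then, and harvest at 27, 46 and 71 hours respectively. Give each set matching controls, and dilute as necessary to stay below one million cells/mL, noting every dilution.

Find each top dose separately, aiming for half the control population doublings in companion cultures without cytochalasin B. The longest treatment may need far less material.

A significant, dose-related rise beyond historical limits at acceptable toxicity counts even if it appears only at 48 hours. Tell the assessor that this nonstandard duration is a precaution borrowed from sparse oestradiol evidence.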